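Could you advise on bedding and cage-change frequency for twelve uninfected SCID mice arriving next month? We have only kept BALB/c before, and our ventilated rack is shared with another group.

I'd use autoclaved, low-dust paper or aspen bedding, about 1 to 2 cm deep, with 6 to 10 g of autoclaved nesting material and a shelter. Corncob controls ammonia well if damp cages are a problem, though mice find it less comfortable. Avoid cedar and untreated pine, which affect liver enzymes.

House them as three cages of four if the sexes allow, keeping shipping groups together, and start with weekly changes. Every two weeks is reasonable in ventilated cages that stay dry, if your facility permits it, since each opening is a chance for infection. Change wet or flooded cages immediately. Carrying over a little clean, dry nest helps limit fighting among males.

The main difference from your BALB/c mice is that everything touching them should be sterile. Autoclave assembled cages, use irradiated or autoclaved diet, and give autoclaved water, replacing bottles weekly. Open cages only in a disinfected changing station or biosafety cabinet, handle the SCIDs first, and disinfect gloves between cages.

The shared rack is usually fine with HEPA-filtered supply air, as shared handling is the bigger risk. Positive cage pressure is preferable, but if the other group needs negative pressure for infectious work, ask for space on another rack. Before delivery, have your vet review both colonies' health reports, particularly for Pneumocystis, Helicobacter, Rodentibacter, Corynebacterium bovis and norovirus, which healthy-looking mice can carry.

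Give them a week to acclimatize, check daily through the cage wall, and weigh them at changes. Report weight loss, hunching, labored breathing, diarrhea or scaly skin the same day. Keep two spare sterile cages ready so that a weekend flood doesn't force you to use ordinary stock.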